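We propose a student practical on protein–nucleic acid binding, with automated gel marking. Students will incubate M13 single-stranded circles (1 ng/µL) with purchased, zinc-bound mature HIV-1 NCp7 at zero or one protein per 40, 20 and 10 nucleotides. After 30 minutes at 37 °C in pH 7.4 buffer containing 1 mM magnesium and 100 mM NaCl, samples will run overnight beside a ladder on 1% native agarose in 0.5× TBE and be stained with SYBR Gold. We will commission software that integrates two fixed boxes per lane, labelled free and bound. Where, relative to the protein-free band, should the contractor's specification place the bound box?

My first instinct is to put the box above the free band, but I should check the amounts. DNA at 1 ng/µL is about 3 µM nucleotides, so the protein is roughly 75, 150 and 300 nM. With a footprint of around six or seven nucleotides, coverage is at most a sixth, a third and two thirds. Incomplete binding in 100 mM NaCl and losses during an overnight run will lower that, although the dilute running buffer favours retention.

NCp7 is basic, so it will cancel some charge and slow the DNA. However, it is only about 6 kDa, while the circle is a floppy coil of over 7,000 nucleotides and more than 2 MDa. Sieving in agarose depends on the dimensions of that coil, and even a few hundred proteins occupy little of its volume. NCp7 also promotes base pairing and condenses nucleic acids, so it should shrink the coil, and some of that folding could outlast the bound protein. At partial coverage, I expect easier passage through the pores to outweigh the lost charge.

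Could aggregation put everything in the well? The circles are only about 0.4 nM and the protein is subsaturating, which favours collapse of individual molecules. Some slowing or well retention remains plausible at the highest dose, but probably will not dominate the series.

I therefore think the complexes are more likely to run faster than free DNA, by an amount that varies with dose, and a conventional upper box could score real binding as none. I would provisionally specify the bound box just below the protein-free band, toward the anode. Since I am only moderately sure of the direction and cannot calculate the distance, I would run one titration under the exact class conditions before fixing the coordinates in the contract.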